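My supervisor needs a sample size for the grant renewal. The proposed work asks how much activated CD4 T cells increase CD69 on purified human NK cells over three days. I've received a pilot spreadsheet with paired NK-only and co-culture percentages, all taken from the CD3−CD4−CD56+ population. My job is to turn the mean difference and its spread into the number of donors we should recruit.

Both inputs depend on which cells were counted. Co-cultured NK cells can gain CD3, up to around two fifths of them, and weak CD4 staining. This gate would discard them, probably removing contact-activated cells and shrinking the effect. That bias is inferred, and the spreadsheet cannot reveal it. I'll request a repeat with purified NK cells labelled with CFSE before mixing, counting every live dye-positive singlet regardless of CD3 or CD4. I'll compare both gates per donor, then calculate sample size from the dye-based paired differences.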